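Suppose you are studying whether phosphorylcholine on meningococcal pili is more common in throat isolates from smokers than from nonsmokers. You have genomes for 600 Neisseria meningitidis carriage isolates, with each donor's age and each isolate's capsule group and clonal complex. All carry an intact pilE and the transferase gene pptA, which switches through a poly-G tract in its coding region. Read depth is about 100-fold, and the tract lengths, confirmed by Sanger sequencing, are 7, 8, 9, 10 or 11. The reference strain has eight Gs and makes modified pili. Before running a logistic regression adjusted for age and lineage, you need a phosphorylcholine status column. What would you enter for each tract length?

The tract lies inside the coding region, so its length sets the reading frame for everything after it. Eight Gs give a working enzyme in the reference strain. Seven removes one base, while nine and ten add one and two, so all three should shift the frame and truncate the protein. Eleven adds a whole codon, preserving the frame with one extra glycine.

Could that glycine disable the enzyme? It could, and you have nothing that rules it out. The repeat does two jobs, switching the frame and encoding part of the transferase. Counting bases settles the first, but the second depends on where those glycines sit in the folded enzyme and how exact their number must be. Your working reference answers that only for eight Gs.

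Nor does finding elevens among carriage isolates show that they work, since the same collection contains frameshifted alleles. Loss of activity is therefore a real risk. Its likelihood and extent cannot be reasoned out from these genomes, and only looking at the pilin will settle it. Because the question concerns a whole allele class, a few isolates can inform the coding of many.

Enter 1 for eight Gs and 0 for seven, nine and ten. Leave eleven blank and keep it out of the positive count. Before the final regression, blot denatured pilin for phosphorylcholine from several elevens of different lineages, with active and frameshifted controls, and verify that each sample contains pilin. Then code eleven according to the result if those isolates agree. I am fairly sure of the other four entries as predictions, and confident that an intact frame alone does not justify a 1.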